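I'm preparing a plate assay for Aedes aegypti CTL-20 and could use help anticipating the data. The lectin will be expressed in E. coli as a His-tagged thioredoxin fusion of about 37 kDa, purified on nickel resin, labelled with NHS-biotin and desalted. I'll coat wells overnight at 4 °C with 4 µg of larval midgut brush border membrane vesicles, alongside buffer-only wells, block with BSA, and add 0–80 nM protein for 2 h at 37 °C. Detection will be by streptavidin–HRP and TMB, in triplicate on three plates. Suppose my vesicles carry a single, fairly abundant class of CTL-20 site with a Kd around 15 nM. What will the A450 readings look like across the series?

Thioredoxin and its linkers make up about half of your fusion and will be biotinylated too, so any tag binding would register. However, thioredoxin is very soluble and not notably sticky. At 80 nM or less on blocked wells, it should add at most a shallow, roughly linear background beside an abundant 15 nM site.

After subtracting the buffer-only wells, expect a saturating curve. Readings should be roughly 25% of maximum at 5 nM, 40% at 10, 57% at 20, 73% at 40 and 84% at 80, still rising gently. Absolute A450 depends on labelling and development time. A one-site fit should give an apparent Kd near 15 nM.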